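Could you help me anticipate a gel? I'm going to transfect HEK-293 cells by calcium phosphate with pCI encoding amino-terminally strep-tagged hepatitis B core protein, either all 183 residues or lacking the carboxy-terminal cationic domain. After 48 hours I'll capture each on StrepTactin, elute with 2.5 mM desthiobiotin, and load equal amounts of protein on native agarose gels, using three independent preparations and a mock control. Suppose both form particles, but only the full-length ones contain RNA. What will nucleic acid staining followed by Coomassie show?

Much of the familiar behaviour of core particles on native agarose comes from capsids made in E. coli. The method relies on shells that stay intact, migrate towards the anode and let dye reach their contents. Your particles should share these properties, since the shell is built from the same assembly domain, its pores admit small dyes, and desthiobiotin elution is gentle. Mobility depends mostly on size and outer surface charge, so removing the largely internal tail need not move the band far.

The property that may transfer less well is RNA load. Mammalian cells phosphorylate the cationic domain, which reduces RNA packaging, so your full-length particles could stain more weakly than bacterial ones. You have supposed that they do contain RNA, though, and it would have to be very sparse to disappear. As a rough estimate, a microgram of well-filled capsids carries a couple of hundred nanograms, so even a tenth of that should be visible when you load enough for a good Coomassie band.

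I also considered whether the amino-terminal tag might change translation or stability. Both constructs carry it, and you are loading equal amounts of purified protein, so a difference in expression would affect how many dishes you need. It would spoil the gel only if you recovered too little to load, which you would know beforehand.

Expect the nucleic acid stain to show a distinct band in the full-length lane and little or nothing in the truncated lane. Coomassie should then show a particle band of broadly similar intensity in both lanes, at similar though not necessarily identical positions, with the full-length band lying exactly over the fluorescent one. The mock should have no particle band with either stain. The truncated lane's protein band shows that its missing fluorescence reflects empty particles.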